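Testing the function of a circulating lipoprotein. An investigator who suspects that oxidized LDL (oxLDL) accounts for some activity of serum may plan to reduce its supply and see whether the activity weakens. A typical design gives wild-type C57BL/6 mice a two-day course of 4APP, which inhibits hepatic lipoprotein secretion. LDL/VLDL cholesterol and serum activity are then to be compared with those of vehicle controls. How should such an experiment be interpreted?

A smaller lipoprotein pool need not contain less oxidized material. In these animals, 4APP cuts LDL/VLDL cholesterol by half, while lipid oxidation per unit of protein is almost doubled in isolated LDL. Total oxLDL, estimated as the product, appears little changed.

Why is the remaining LDL more oxidized? The cause is unsettled. The animal may go on oxidizing a smaller pool, or dilute LDL may oxidize more during isolation, concealing a real decline. The practical decision is the same in either case, because cholesterol cannot distinguish these possibilities.

Compare equal volumes of antioxidant-protected plasma from treated and control mice, using apolipoprotein B capture and E06 antibody detection of oxidized phospholipids. Apply one dilution, within the linear range, to all samples. Saturated capture and normalization to apolipoprotein B both reduce the result to oxidation per particle.

The signal per volume is the first depletion criterion to try. Where it declines clearly less than cholesterol, cholesterol overstates the loss. Make this measurement before drawing any conclusion from unchanged serum activity.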